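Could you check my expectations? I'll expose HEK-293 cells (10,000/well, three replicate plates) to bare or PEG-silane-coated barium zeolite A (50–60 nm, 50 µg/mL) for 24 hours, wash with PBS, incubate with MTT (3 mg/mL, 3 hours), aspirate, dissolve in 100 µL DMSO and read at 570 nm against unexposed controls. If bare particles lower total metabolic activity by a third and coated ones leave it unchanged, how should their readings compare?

Let's follow the signal from cells to absorbance. Assuming 100 µL of medium, we add about 5 µg of zeolite per well, and washing leaves only the stuck or internalised portion. HEK-293 cells detach easily, so we could lose signal here too. Bare particles would need to loosen healthy cells selectively to skew the comparison, and with gentle washing that should be minor.

Next, cells reduce MTT to formazan. Could the zeolite capture either? Its pores, roughly 0.4 nm wide, exclude both, leaving only the outer surface. A few micrograms cannot deplete roughly 300 µg of MTT, and barium aluminosilicate won't reduce it. The MTT concentration is high, but controls share it.

We then aspirate, leaving the insoluble formazan with the cells, and DMSO dissolves it, including most surface-bound dye. Could leftover particles add absorbance? They would need to supply a sizeable share of the cell signal, but they are colourless, sparse and nearly index-matched to DMSO, so scattering should be negligible.

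After blank subtraction, we should see bare particles at about 67% of unexposed controls and coated particles at about 100%. The bare wells should therefore read roughly two-thirds as high as the coated ones.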